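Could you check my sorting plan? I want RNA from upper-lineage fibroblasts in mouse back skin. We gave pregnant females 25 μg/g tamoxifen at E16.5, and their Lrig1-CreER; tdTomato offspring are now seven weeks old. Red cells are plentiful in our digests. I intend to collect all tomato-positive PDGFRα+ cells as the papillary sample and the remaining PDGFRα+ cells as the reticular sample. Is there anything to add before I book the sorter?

Sorting on tomato alone is the usual choice, but it assumes that the label stops at the upper dermis. Sparse induction marks mainly arrector pili and dermal papilla. Efficient induction, which you probably have, marks those sites and papillary dermis, plus abundant dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat. Your papillary tube would contain all of these.

Start by sectioning skin from induced littermates at the same hair cycle stage. For each mouse and compartment, divide tomato-positive PDGFRα+ cells by all PDGFRα+ cells, keeping the sheath separate from fibroblasts between follicles. The evidence is too limited to predict your reticular fraction from dose. Include uninduced skin to check leakiness.

Next, add Sca1 to your panel and collect red Sca1+ cells separately, as they have a lower dermal phenotype. CD26 will not purify papillary cells at this age, because it marks most adult reticular fibroblasts.

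Call the remaining sample "Lrig1-traced, Sca1-negative", since it can still include follicle-associated cells. If you need to compare lineages, add a Dlk1-CreER cohort induced at E16.5.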